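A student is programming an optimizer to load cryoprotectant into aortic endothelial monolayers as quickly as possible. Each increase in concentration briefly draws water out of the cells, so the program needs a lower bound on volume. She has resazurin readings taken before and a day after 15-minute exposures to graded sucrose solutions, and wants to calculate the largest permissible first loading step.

The step size depends on the bound, so begin with what produced her readings. A cell equilibrated with an impermeant solute at osmolality M retains a fraction v = M₀/M of its osmotically active volume, where M₀ is isotonic.

If volume alone determined injury, yield would be Y = f(v) for every such solute. Allowing for other effects of the solution gives Y = f(v)g, where g depends on the solute and its concentration. One curve supplies only the product. Nothing guarantees that g equals one for sucrose, which can harm adherent endothelium more than nominally equivalent NaCl. Her data could therefore make loading needlessly slow.

At equal M, however, f cancels from the ratio of two solutes' yields. She should thus run sucrose and NaCl together at matched, measured osmolalities. Ratios near one support shrinkage as the cause, while departures suggest something additional. Reports of this gap are inconsistent, so she must check it herself.

She should then choose M* below the earlier decline, take the largest step that keeps v above M₀/M*, and test the full protocol.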